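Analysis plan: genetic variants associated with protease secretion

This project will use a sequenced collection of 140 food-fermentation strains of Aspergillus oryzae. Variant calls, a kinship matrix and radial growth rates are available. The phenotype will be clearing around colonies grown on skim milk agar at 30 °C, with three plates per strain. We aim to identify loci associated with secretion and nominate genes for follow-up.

Phenotyping. Plates will be scored after cold development. During warm incubation, mycelium can conceal newly cleared agar, so alleles for rapid spread could masquerade as alleles for low secretion. An earlier endpoint risks insufficient enzyme accumulation.

Approximately 1,000 conidia will be spotted on nitrate-free plates of uniform depth. After 3 days at 30 °C, margins will be marked and plates stored, protected from evaporation, for 7 days at 4 °C. This suspends growth while existing protease continues to diffuse and digest.

Quality control. A pilot spanning the growth rates will verify arrested margins, sufficient free agar, clearing by a known producer and opaque blanks. One schedule will then be locked. Because sensitivity to small differences is unknown, replicate agreement will be examined before mapping.

Analysis. Day 10 colony diameter C and clearing diameter H will be reported. Mean halo width, (H − C)/2, will be the response in a kinship-adjusted association model.

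Confirmation. Cold development may favour mobile or cold-active enzymes, so nominations will require supporting supernatant assays at fermentation pH and temperature.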